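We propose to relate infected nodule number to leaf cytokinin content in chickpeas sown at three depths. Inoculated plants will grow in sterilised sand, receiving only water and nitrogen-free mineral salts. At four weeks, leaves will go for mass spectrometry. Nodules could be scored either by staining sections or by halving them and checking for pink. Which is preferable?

Colour is a single proxy, so as reviewer I asked whether it is being moved to a setting where other objects could share it and inflate the count. That befalls the dye QUMA-1, which reports folded RNA in human cells but also stains DNA in malaria parasites. The equivalent in chickpea arises when applied cytokinin induces pseudonodules, which can mature with pink centres and peripheral vasculature but no rhizobia, making stained sections necessary.

Here, however, cytokinin is only measured, and none is applied. These are ordinary inoculated plants, for which colour scoring remains the accepted method. I recommend the second option. Halve the nodules while fresh and report the number with pink interiors per plant.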